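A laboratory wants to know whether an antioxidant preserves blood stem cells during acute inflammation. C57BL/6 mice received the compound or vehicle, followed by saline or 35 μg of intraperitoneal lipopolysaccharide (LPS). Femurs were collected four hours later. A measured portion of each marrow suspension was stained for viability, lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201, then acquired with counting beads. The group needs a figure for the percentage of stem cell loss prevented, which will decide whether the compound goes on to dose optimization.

Before calculating protection, establish that there is a loss to prevent. The answer depends mainly on keeping CD201 (EPCR) out of the definition of a hematopoietic stem cell (HSC).

Since inflammation can induce Sca-1 on progenitors, CD201 looks like the safer marker. However, HSCs sharply reduce CD201 within four hours of LPS, while their conventionally gated numbers hold steady. Requiring CD201, in place of Sca-1 or alongside it, produces a false depletion. A compound that merely maintained CD201 expression would then appear to save cells.

Analyze all four groups as follows.

1. Gate live singlets, lineage-negative cells, c-Kit⁺ Sca-1⁺ cells and finally CD48⁻ CD150⁺ cells. Count everything in this last gate as a phenotypic HSC.
2. Calculate HSCs per femur as (HSC events ÷ bead events) × beads added ÷ fraction of the femur's marrow stained.
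3. Set a CD201 threshold with a fluorescence-minus-one control. Tabulate the positive percentage, intensity and both subset counts as additional outcomes.
4. Overlay Sca-1 and c-Kit intensities across groups. If they shift and totals change, recount without the Sca-1 requirement to look for intruding progenitors.
5. Calculate loss as the mean saline count minus the mean LPS count, separately for vehicle and compound.
6. Only if the vehicle loss is clearly above zero, calculate percentage protection as 100 × (1 − compound loss ÷ vehicle loss).

Expect vehicle mice given LPS to show fewer CD201⁺ cells, more CD201⁻ cells and a similar total. In that case, percentage protection has no meaning, and any effect of the compound on CD201 should be described as an effect on phenotype. Showing that it preserves functional HSCs requires transplantation.

Evidence for the stability of the conventional gate is limited to this strain, dose and early time. Run a pilot time course before extending the screen, because Sca-1 induction may inflate later counts.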